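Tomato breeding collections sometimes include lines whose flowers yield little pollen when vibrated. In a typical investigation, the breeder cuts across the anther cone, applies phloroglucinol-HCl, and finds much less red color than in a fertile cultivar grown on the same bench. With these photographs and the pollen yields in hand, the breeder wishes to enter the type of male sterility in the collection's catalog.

Classification requires direct inspection of anther opening and contents. The red product comes mainly from coniferaldehyde residues, and its absence can greatly exaggerate lignin loss. An almost unstained anther may be lignified and open normally, releasing little because its pollen has aborted. Evidence for this combination is narrow and does not establish its frequency, so each line must be examined.

Using at least three plants per line, section late buds and fresh flowers, stain with toluidine blue, and compare septum and stomium opening with the fertile cultivar. Treat intact anthers with Alexander stain to distinguish purple, cytoplasm-filled grains from empty green walls. Assess lignin separately by autofluorescence in cleared tissue, with 405 nm excitation, 420–530 nm collection and constant settings.

Enter a dehiscence defect only for anthers that stay closed or open late with pollen inside. Enter pollen abortion when they open on schedule but hold collapsed grains. Restoration of both color and fertility by one gene cannot replace these observations, since its effects may be independent. If only staining is available, enter the cause as undetermined.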